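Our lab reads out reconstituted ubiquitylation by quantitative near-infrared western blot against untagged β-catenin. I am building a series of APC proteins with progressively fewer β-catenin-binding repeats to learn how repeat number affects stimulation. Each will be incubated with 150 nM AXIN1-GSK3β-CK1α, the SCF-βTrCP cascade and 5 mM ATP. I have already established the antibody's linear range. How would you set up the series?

The standard setup leaves the kinases fully active, which lets AXIN1 alone modify enough substrate to flatten your series. Instead, dampen GSK3 equally in all samples, APC-free reference included, using around 5 µM CHIR-99021 in a 30-minute incubation. The reaction continues but depends far more on APC, so expect intact APC to stimulate roughly sixfold. This dose is a lightly tested starting point, so confirm it by titrating with intact APC and none. Then plot each construct's poly-ubiquitylated fraction, scaling the APC-free reference to zero and intact APC to one.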